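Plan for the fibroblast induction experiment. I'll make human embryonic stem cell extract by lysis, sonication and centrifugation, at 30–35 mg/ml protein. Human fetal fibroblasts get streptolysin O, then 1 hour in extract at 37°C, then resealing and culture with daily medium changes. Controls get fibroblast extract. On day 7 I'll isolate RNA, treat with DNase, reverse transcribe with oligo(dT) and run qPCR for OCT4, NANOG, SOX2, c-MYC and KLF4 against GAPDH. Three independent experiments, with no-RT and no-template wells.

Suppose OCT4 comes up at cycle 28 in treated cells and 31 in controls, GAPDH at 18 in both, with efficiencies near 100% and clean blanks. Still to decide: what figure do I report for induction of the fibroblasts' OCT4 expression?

Streptolysin O opens pores large enough to admit proteins and some RNA from the extract, and resealing ends that delivery. The extract will contain polyadenylated stem cell OCT4 mRNA, which survives DNase, is primed by oligo(dT) and would not show up in the no-RT wells. In the first hours after treatment, it could easily be mistaken for the fibroblasts' own transcript.

The question is whether enough could remain on day 7. It is a single dose that the cells cannot copy, and OCT4 mRNA turns over in hours. Taking a rough half-life of 8 hours, 168 hours allows 21 halvings, a fall of about two million-fold. Even a 12-hour half-life gives about 16,000-fold, before any dilution by cell division. RNA left outside the cells faces nucleases and daily medium changes.

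The treated signal is 10 cycles behind GAPDH, or roughly a thousandth of its level. Even if the cells had started with as much OCT4 message as GAPDH, which is a very generous loading, the slower decay estimate would leave only about 6% of that signal. Realistic uptake would leave far less, so carryover cannot account for the rise.

The calculation is then the standard one. In treated cells, ΔCt is 28 − 18 = 10, and in controls it is 31 − 18 = 13. This gives a ΔΔCt of −3, and with efficiencies near 100% the ratio is 2³ = 8. The controls have had the same permeabilization and handling, so they are the right baseline.

I'll report an approximately eightfold induction of OCT4 mRNA on day 7, normalized to GAPDH and relative to cells given fibroblast extract. I'll calculate ΔΔCt separately for each of the three experiments, take the mean and confidence interval on that scale, and convert them to fold change.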